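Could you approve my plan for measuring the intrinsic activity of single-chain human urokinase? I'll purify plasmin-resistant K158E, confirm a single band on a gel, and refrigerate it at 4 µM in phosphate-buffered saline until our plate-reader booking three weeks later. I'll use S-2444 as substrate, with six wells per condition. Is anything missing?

What catches my eye is the gap between checking the material and using it. An enzyme left with a possible substrate can keep working, even when chilled. Scraped gut lining can yield degraded protein despite prompt freezing, probably because scraping mixes it with digestive proteases.

In your tube, urokinase could be both enzyme and substrate. Any two-chain product would inflate the rate, and you would report that as a property of the single chain.

K158E remains cleavable after residue 158, apparently by urokinase itself, and gains activity at 4 °C. Please add 10 mM benzamidine directly after purification and dialysis. On each assay day, take it out by size exclusion and go straight to the reader. Measure a fresh sample too, because protection needs verifying and a clean gel can hide activation.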